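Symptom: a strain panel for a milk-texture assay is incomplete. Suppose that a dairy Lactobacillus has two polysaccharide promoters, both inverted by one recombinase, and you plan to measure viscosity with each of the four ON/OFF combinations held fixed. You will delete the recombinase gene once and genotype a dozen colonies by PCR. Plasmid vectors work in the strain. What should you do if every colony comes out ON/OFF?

The usual response is to pick more colonies, but they could all carry the same frozen state. Deleting the recombinase BF2766 in Bacteroides fragilis YCH46 can yield one combination only. In case your strain does likewise, genotype a few mutants from each of several independently made deletions.

If gaps remain, try supplying the recombinase on a nonintegrating plasmid, verify flipping, then withdraw selection and genotype plasmid-free colonies. That recovers all four in YCH46, but success in Lactobacillus is not assured, nor is superiority to other methods. Make the independent deletions first.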